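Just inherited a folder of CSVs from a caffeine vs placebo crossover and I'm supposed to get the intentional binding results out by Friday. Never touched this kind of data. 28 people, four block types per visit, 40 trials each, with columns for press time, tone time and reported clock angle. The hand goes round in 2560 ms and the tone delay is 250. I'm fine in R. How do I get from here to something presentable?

Work out each trial's judgment error, then compare operant with baseline blocks. Your four types are almost certainly press alone, tone alone, and press plus tone with either event judged, but confirm the labels.

- Convert reported degrees to milliseconds by multiplying by 2560/360. Check where zero is and whether the hand started at a random angle, because you'll need that offset to get the true clock position.
- Subtract the judged event's true position, also in milliseconds, and wrap with `((reported - actual + 1280) %% 2560) - 1280`. Positive means late.
- Drop missed responses and errors beyond 3 SD within each person's block, but keep operant reports between the events or near the other one, since trimming can delete real binding. Fix this rule before comparing drugs.
- Average by person, visit and block, then subtract baseline from operant separately for presses and tones. Total binding is the press shift minus the tone shift.
- Compare caffeine with placebo using a paired t test on total binding, with the two shifts as secondary outcomes. Check that it holds in `lmer(binding ~ drug + visit + (1|id))`.

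Under placebo, expect presses roughly 10 to 30 ms later and tones 40 to 100 ms earlier. If you're far off, check signs, wrapping and labels first.

For Friday, plot both shifts by drug with each person's points joined, and report the mean differences, 95% confidence intervals and exclusions. Timing the wrong event on 4% of trials mimics about 10 ms of binding per event, so if both shifts or their drug differences are that small, note this possibility and check histograms for clusters at the other event.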